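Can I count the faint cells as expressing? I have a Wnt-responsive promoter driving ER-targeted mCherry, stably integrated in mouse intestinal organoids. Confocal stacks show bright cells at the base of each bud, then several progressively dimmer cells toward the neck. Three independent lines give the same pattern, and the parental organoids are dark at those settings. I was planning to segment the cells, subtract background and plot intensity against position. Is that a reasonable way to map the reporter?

Yes, that is a reasonable plan.

Dim neighbors of bright ER-mCherry cells need special care in plant tissue. There, some of the product can miss the ER, and the free protein, at about 27 kDa, can pass through plasmodesmata. This produces a reproducible halo resembling weak promoter activity, recognizable because the dim cells have filled nuclei and cytoplasm while the source cells show ER signal.

Your organoids come from a mouse and have no plasmodesmata. Their gap junctions pass molecules only up to roughly 1 kDa, so any free mCherry would lack that route into the next cell. You can proceed with the ordinary analysis.

1. Acquire all stacks with the same settings, keeping the brightest cells below saturation. Include the parental organoids and compare buds at similar depths.
2. Segment the cells using a membrane marker. Measure in thin sections through the middle of each cell, away from edges shared with bright neighbors, to limit optical spillover.
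3. Exclude the organoid lumen, where dead cells and debris often fluoresce.
4. Subtract the mean intensity of parental cells at matching positions. Choose a positive threshold from the parental distribution, such as its 99th percentile, and apply it throughout.
5. Plot corrected intensity against cell position from the base of the bud. Summarize each organoid first, then compare the lines, so that cells from one bud are not treated as independent replicates.

Count cells above the threshold as reporter positive, including the faint ones. The usual caveat for a stable fluorescent protein applies: cells keep it as they divide and move up from the base, so the signal reflects recent activity in a cell or its ancestors. If you need to know which cells are transcribing now, use RNA in situ hybridization. For the reporter map you describe, go ahead as planned.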